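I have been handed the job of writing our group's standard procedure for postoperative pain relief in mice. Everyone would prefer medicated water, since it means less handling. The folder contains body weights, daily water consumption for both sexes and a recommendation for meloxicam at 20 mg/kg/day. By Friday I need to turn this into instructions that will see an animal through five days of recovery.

What will be in a mouse's blood at five in the afternoon? Nothing in this folder tells me, and most drinking happens overnight. I need 0.5^(hours without intake ÷ half-life). Meloxicam's 2.3 hours leaves roughly a sixth after six hours and a thirtieth after twelve. Even perfect daily consumption can therefore leave levels under the estimated therapeutic range. Tissue effects might last longer, but I cannot count on that.

Starting a day early won't help, because so little carries over. I can't raise the dose either, since five days at this one can already damage the gut and make mice, especially females, seriously ill. This regimen has to go.

I'll propose carprofen to our veterinarian, with separate cover around surgery. A single 5 mg/kg subcutaneous meloxicam injection would buy only about six hours.

For any untested replacement, I want dawn and dusk plasma from both sexes, early and late in treatment, plus stomach and small-intestine histology. I also need to confirm pain relief, using treated, unoperated mice to reveal the drug's own behavioral effects.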